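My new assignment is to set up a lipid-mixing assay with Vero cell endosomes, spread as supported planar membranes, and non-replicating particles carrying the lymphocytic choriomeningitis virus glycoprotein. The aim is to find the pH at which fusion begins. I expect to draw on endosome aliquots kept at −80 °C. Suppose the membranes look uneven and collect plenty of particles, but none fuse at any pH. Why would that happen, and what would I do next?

That would match what freezing does to HEK293T endosomes. Their membranes come out malformed, and Lassa pseudovirions dock normally without mixing lipids. The reason is unknown. Thawed vesicles might spread badly, or lipids or proteins needed for fusion might be harmed, but neither idea has been tested. Good docking would not tell me those molecules were intact.

Since my cells and particles are different, I would check whether freezing is responsible here. I would divide a fresh isolation, freeze a little overnight and refrigerate the remainder. Next day I would make three membranes from each and compare appearance and fusion with one particle batch, including a neutral-pH control. Failure in only the frozen portion would rule out that storage method without revealing the mechanism. Failure in both would send me back to troubleshooting.

HEK293T material keeps for two weeks in the refrigerator, giving up about a quarter of its activity. I will store my Vero endosomes at 4 °C from the outset, use them within that time, and replace them sooner if my daily fusion control falters.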